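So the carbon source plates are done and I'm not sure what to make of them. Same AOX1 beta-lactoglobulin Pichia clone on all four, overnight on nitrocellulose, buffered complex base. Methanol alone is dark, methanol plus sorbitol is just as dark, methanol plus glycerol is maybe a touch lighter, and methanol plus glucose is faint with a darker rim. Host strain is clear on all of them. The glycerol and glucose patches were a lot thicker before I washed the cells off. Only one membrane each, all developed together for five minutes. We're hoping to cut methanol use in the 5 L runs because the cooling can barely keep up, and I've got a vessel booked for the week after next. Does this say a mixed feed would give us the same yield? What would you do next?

Not yet, but it makes sorbitol your best bet. Single blots can't establish yield, and the dark ones may be saturated. On buffered complex agar without a repressing carbon source, a strong secretor may stain fully even with no methanol, probably because low-level expression builds up on the membrane. Equally dark patches could therefore hide a large drop in output, so test methanol cuts in liquid. Glycerol gave slightly less signal from more cells, suggesting partial repression. Drop glucose, which clearly represses, with the rim probably reflecting local depletion.

1. This week, run triplicate buffered flasks at equal starting OD with 0.5% methanol daily, 0.25% daily, and each of those plus 1% sorbitol. Compare biomass and supernatant titre at 48 and 72 hours, using serial dilutions on a gel with beta-lactoglobulin standards.
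2. If sorbitol holds up, use it in the booked vessel. Keep your usual glycerol phase and methanol adaptation, then replace about a third of the methanol carbon with sorbitol. Hold dissolved oxygen above 20 to 30% and check that neither substrate accumulates, since sorbitol uptake is slow.
3. Compare titre, total product and cooling demand with your previous runs. Oxygen uptake tracks heat output closely, so log it if you have off-gas analysis.

If sorbitol disappoints, try a strictly growth-limiting glycerol co-feed, which represses much less than the excess on a plate. The simplest fallback is inducing at lower biomass with a slower methanol feed and running longer. Avoid lowering the induction temperature, which would make cooling harder.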